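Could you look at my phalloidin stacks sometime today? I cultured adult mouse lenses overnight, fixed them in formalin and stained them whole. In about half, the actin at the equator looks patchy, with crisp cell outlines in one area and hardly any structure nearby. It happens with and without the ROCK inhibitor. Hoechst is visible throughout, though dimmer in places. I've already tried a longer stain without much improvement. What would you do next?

I can't see the stacks here, but my best bet is uneven fixation and permeabilization, so I'd change those next. Patchiness in both groups argues against the inhibitor, and if the dim Hoechst coincides with the poor actin, access or optics is likelier than biology. Hoechst gets in much more easily than phalloidin, so visible nuclei don't prove the tissue is permeable.

Bottled formalin usually contains methanol, which can spoil phalloidin staining. Switch to fresh, methanol-free 4% paraformaldehyde in PBS for 30 to 60 minutes at room temperature, using at least 1 mL per lens. Wash, permeabilize and block for an hour in 0.3% Triton X-100 with 3% BSA, then stain overnight at 4°C with roughly 150 to 300 nM phalloidin in 0.1% Triton. Rock gently throughout so that one side doesn't sit against the plastic.

The second possibility is something in the way. Adherent ciliary body or vitreous can block both dye and light, and the curved equator quickly takes you out of the right plane. Trim any remnants and hold the lens on its side in an agarose wedge. The third is real damage from dissection or culture, which calls for cutting the zonules without pulling, moving lenses with a wide-bore pipette, and excluding any with local haze.

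You can check much of this today by rolling a patchy lens so the bad area faces the objective. If the outlines return, it's optical. If they don't, look at the nuclei: orderly rows suggest a staining failure, while condensed, scattered or missing nuclei suggest injury.

For the next run, split fellow lenses between formalin and paraformaldehyde, using two fresh pairs and two cultured pairs. Patchiness confined to formalin implicates the fixative, whereas patchiness confined to cultured lenses implicates culture or handling. If whole mounts stay uneven, use equatorial cryosections, which remove the penetration problem. I wouldn't score the inhibitor effect until the controls stain evenly.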